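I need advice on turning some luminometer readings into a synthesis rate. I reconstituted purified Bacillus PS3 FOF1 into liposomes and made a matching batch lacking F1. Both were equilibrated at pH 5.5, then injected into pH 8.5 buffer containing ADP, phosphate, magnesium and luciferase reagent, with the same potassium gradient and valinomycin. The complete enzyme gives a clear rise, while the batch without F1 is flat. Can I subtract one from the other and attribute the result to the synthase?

Yes, you can. A flat trace without F1 is ambiguous when it comes from starved living cells, where the deletion may also impair substrate-level ATP production. That situation calls for both F1 and FO deletions, with a glucose pulse for each strain. Your liposomes contain purified protein, so there is no metabolism that could differ between batches. Glucose would tell you nothing, and your blank is suitable.

Work through the calculation as follows.

1. Confirm that the paired runs used the same amount of lipid, injection volume, temperature and ADP stock. ADP often carries some ATP, which raises the starting signal.

2. Calibrate each run by adding a known amount of ATP at the end. Divide that amount by the resulting step in light, and use this factor to convert the trace. If you recorded no standards, repeat with them in the final reaction mixture, because luciferase is sensitive to pH and salt.

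3. Align the traces at injection, exclude the brief mixing disturbance, and subtract each trace's starting value.

4. Calculate net ATP(t) = [ATP(t) − ATP(0)]complete − [ATP(t) − ATP(0)]without F1.

5. Fit the earliest linear portion to obtain the initial rate. The imposed gradient decays, so averaging across the plateau would underestimate it.

6. Divide by the moles of enzyme in the cuvette to obtain ATP per enzyme per second. State that this refers to total enzyme unless you have measured the fraction incorporated with F1 facing outward.

7. Repeat with independent reconstitutions, and report the mean and spread together with both pH values, the potassium concentrations and the temperature.

You can describe the result as the rate of ATP synthesis by FOF1 under the driving force you imposed.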